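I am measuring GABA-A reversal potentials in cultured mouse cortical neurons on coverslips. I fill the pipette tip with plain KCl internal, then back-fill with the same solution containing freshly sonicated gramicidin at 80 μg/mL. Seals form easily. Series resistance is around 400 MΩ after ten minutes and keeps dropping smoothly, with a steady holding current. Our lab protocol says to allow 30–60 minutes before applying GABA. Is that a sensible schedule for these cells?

Yes, keep your schedule. A long wait becomes wasteful when you are patching cortical neurons in a living mouse with warm, fresh, concentrated gramicidin present at the membrane from the moment of sealing. Useful access then develops in roughly 10 minutes, and patches left above 100 MΩ are reported not to improve enough afterward.

You are working in culture, and your tip starts out with no gramicidin in it. The compound has to diffuse through that plain solution before it can form pores, so a high reading at ten minutes says little about the final outcome. A smooth decline with a steady holding current is what you would hope to see.

Carry on giving small test pulses through the usual 30–60 minutes, and apply GABA when series resistance has flattened out within your lab's accepted range. Keep the length of the tip fill consistent, since it affects the delay. Reject any cell whose reversal potential moves abruptly and permanently toward 0 mV, because that indicates a broken patch and chloride loading from the pipette.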